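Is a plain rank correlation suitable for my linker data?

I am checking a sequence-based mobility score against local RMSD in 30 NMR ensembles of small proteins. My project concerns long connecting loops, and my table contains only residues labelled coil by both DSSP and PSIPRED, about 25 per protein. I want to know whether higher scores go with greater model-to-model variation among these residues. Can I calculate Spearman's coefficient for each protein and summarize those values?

Yes, that answers your question. Such correlations flatter a predictor when the scored residues span helices, strands and loops, because telling those classes apart already captures some of the variation. You would then need to outperform a simple coil > strand > helix rule. Your table holds nothing but coil by either assignment, so there is no contrast between classes to exploit. Go ahead with one coefficient per protein, using average ranks for ties, and give the median and spread. State that the finding applies to loop residues.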